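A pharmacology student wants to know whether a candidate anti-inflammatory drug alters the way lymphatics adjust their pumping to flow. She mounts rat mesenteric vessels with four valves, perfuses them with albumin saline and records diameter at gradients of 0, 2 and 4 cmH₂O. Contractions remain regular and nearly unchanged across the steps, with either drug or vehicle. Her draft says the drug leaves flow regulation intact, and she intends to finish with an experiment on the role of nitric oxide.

**1. How do recordings like these come about?**

The gradient drives fluid through pipettes and vessel in series, giving Q = ΔP/(pipette resistance + vessel resistance). The endothelium experiences a shear of 32μQ/(πD³), where μ denotes viscosity and D the lumen diameter. Long vessels pass less flow and probably release too little nitric oxide to affect pumping. Flat traces are thus normal with three or four valves at these gradients. Her vehicle group had no response for the drug to impair, so her conclusion is unsupported.

**2. How should she repeat the experiment?**

Above all, she needs controls that respond. Two-valve segments usually do, roughly halving their rate. If she must keep four valves, she should load tubing, pipettes and lumen with 1 mM L-arginine in 0.5% albumin saline, and report the resulting inhibition as enhanced.

She should use pipettes of equal resistance with outer tip diameters near 100 µm, rest each vessel at 37°C and 3 cmH₂O for 45–60 minutes, and record in albumin-free bath saline. Two-minute periods at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O follow. Back at 3/3, amplitude must reach at least 75% of baseline within ten minutes.

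An unresponsive control calls for 1–10 µM acetylcholine, which should slow it by about 30% if no L-NAME is present. That alone does not guarantee flow sensitivity, but if a short segment also responds to flow, low shear is the likely culprit. Since these expectations come from sparse evidence, she should verify them with vehicle first.

**3. Can the arginine-filled vessels also test nitric oxide dependence?**

They cannot do so reliably. Arginine competes with L-NAME, so inhibition often survives a 100 µM dose, while 1 mM L-NAME erodes contractions regardless of flow. She should take fresh two-valve segments without arginine and compare their responses before and after 20–30 minutes of 100 µM L-NAME in the bath.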